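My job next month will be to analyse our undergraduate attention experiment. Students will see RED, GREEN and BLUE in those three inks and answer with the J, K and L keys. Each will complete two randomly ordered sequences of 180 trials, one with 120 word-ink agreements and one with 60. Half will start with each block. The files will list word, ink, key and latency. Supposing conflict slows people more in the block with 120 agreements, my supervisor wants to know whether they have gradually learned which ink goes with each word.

A hasty analysis would credit a whole block's learning with something that one earlier trial per word could produce. If GREEN last required K and requires K again, the response is faster. In my mostly congruent block, such matches will occur on two-thirds of congruent trials and one-sixth of incongruent ones. In the other block both rates will be one-third. A 40 ms benefit would thus give me a 20 ms effect with no accumulation at all.

Could I just adjust for the preceding trial? In first blocks of this three-colour keypress task, adjusting for its congruency leaves about half the effect, and adjusting for immediate repeats also leaves some. Adjusting for each word's last occurrence removes it. Not every lab gets the same answer, so I need to see what our files show.

I will code before cleaning, so that deleted rows cannot corrupt the history. Within each student and block, I will trace every word back to its previous appearance, however distant, and give `match` +0.5 for the same required key and −0.5 for another. Then I will discard first appearances and any trial where the current, preceding or traced response was wrong. If block order changes the effect, counterbalancing lets me use first blocks only, though I lose half the data.

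On that fixed set of trials I will fit a multilevel latency model with `congruency * block_type`, then refit with `match`. Next I will add previous-trial response repetition and split `match` into lags of 1, 2, and 3 or more, in case immediate repeats exaggerate the adjustment.

If the interaction ends up near zero with a narrow interval, I will write that recent word history can account for it and claim no mechanism. If some survives, I will report it and propose diagnostic words with equal congruency proportions across blocks to separate control from learned pairings. If little changes, I will present both fits and keep the unadjusted estimate.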